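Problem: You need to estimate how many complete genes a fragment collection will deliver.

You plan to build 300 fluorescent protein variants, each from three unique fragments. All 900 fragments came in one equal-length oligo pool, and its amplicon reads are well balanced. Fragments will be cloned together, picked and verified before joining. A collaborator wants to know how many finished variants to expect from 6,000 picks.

Risk: An estimate from amplicon reads assumes that cloning preserves proportions, yet cloning can nearly eliminate many fragments. Needing three compounds the loss. If half the fragments are recovered and losses are independent, only about one gene in eight can be built. Losses this large are possible but not predictable, so measure before promising anything.

Action: Obtain far more independent transformants than picks and keep outgrowth short. Set aside picking plates, then scrape companion plates with many times 6,000 colonies. Sequence those plasmids with minimal amplification to get each fragment's frequency p, using zero when it is absent. From individual pilot clones, estimate the share of picks that are pure and readable, u, and the share of those without errors, q.

Each fragment's chance of recovery is 1 − (1 − u·p·q)^6000. Multiply the three chances for each gene, then add across genes for the approximate number you can build.

If the total is too low: Reclone independently or order the scarce fragments as a smaller pool. Additional picking will complete few extra genes.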